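Does a thing have to look like a positive to be one? Neuroscientists silence a few cultured neurons with an enzyme and mark them with a fluorescent reporter. But the enzyme works at expression levels where the reporter is invisible. Weakly expressing terminals are therefore scored as active controls, and the apparent effect of silencing shrinks.

Or take gut bacteria, sorted by their attachment to a sugar-binding protein. It seems prudent to ignore any species that wasn't detected before sorting. Unfortunately, a scarce but real binder may become detectable only afterwards. In each case, the rule fits the conspicuous examples, and its mistakes pile up in one inconspicuous group.

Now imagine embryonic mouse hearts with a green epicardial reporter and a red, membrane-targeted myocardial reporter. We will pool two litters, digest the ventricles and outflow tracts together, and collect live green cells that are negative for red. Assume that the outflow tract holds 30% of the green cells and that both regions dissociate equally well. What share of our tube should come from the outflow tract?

You can answer 30% only if our rule treats both regions alike. A faintly red epicardial cell would be our scarce bacterium: authentic, but disqualified. And such cells exist. In four-day zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, they occur on the ventricle, for reasons not established. Excluding red depletes ventricular epicardium and probably enriches the outflow tract.

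For mice, that gives us grounds to check and no more. But if half the ventricular cells were excluded, we would have 30 outflow cells for every 35 ventricular ones, or 46%.

Unlike the unmarked synapses, our doubtful cells would be visible, so changing the gate could recover them. Before sorting, image intact hearts of the same age, sensitively enough to catch dim red. Inspect one optical section at a time, so that underlying muscle cannot mislead you, and count double positives by region. If they belong to the epicardium, collect them too.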